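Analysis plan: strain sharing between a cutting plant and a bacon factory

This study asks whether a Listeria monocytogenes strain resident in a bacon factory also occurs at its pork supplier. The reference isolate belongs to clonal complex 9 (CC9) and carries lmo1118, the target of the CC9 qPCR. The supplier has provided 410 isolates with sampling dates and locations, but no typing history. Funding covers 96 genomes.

The usual shortcut would be to discard all CC9-negative isolates. We will retain them, because lmo1118 can vary within a clone and the supplier could harbour matching isolates that lack it. Exclusion will require assignment to a different CC.

Each assay's Ct limit will sit just above the early true-positive cluster, established here with positive and negative controls at comparable DNA concentrations. Intermediate signals will count as unassigned. CC9 negatives will pass through assays for CCs common in pork processing, in descending order of prevalence, until clearly identified.

Unassigned isolates confirmed as L. monocytogenes will receive sequencing priority. Other slots will cover marker positives across locations and dates, and a few excluded isolates for verification. If capacity is exceeded, both candidate groups will be sampled and the rest reported as unresolved. Genome-wide distance will determine strain sharing.

Because frequent marker loss is documented only narrowly, we will estimate the locally missed fraction as Uf/(P + Uf), with P marker positives, U unassigned isolates, and f the CC9 proportion among sequenced unassigned isolates.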